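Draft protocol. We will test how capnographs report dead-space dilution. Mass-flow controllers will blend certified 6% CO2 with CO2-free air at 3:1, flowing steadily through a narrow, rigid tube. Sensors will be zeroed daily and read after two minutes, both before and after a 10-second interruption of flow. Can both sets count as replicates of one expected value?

Comments. Daily zeroing answers the usual concern about drift. Assuming that one dilution holds across a pause is riskier, wherever slow compartments can catch up. In ventilated adults, a 10-second inspiratory hold and 4-second expiration erase the average arterial-to-end-tidal gap, overshooting by 1–2 mm Hg (SD about 3), probably partly for that reason.

That requires a reservoir with something left to contribute. Your tube has none, and two minutes of steady flow flushes it and settles the sensor. Here the dilution really is fixed, so proceed:

1. Calculate the expected concentration as three quarters of 6%, or 4.5%.
2. Pool both sets as technical replicates within each instrument.
3. Report each instrument's bias and SD against that value.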